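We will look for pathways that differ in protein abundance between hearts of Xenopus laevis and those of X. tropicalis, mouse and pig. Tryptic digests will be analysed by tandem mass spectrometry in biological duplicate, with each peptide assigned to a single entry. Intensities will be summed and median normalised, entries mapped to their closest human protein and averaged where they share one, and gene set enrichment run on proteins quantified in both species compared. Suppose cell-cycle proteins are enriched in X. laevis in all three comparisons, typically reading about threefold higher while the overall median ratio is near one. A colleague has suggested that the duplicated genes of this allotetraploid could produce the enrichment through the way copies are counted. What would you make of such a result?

Let's put numbers on our colleague's idea. Suppose a protein totals 100 units, split between the two X. laevis copies. Each peptide is assigned once, so the entries might read 70 and 30, and averaging gives 50. Shared peptides change the split, but nothing is counted twice. Duplication therefore lowers our reading.

Could normalisation turn that into an increase? If most proteins were halved, recentring would lift those represented by one entry. But the ceiling is about twofold, and reaching it requires nearly all cell-cycle proteins to have one entry while most of the background has two. Realistically we would get considerably less, and even the extreme falls short of threefold.

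We might also worry about peptide response differing between species, but that should scatter individual proteins in both directions. It is unlikely to lift a whole pathway against all three comparators, including another Xenopus.

So we would read this as real enrichment of cell-cycle proteins in these X. laevis hearts, which copy counting does not explain. Summing the copies before normalising would refine its size. The result does not by itself show that cardiomyocytes divide more, which would need tissue staining.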